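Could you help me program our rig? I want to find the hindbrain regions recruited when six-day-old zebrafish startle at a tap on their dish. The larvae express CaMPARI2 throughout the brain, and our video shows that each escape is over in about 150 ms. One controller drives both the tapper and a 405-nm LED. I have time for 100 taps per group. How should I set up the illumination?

Most people would flash as soon as the escape ends, hoping to catch calcium before it fades. That gives weak, uneven labeling, probably because calcium is still building and CaMPARI2 becomes convertible slowly. Instead, start a 250-ms pulse 750 ms after every tap, even though the movement is long over. For controls, end the same pulse just as the tap begins. Other labs have had mixed results, so first try onsets of 250, 500, 750 and 1,000 ms, and keep whichever labels your preselected auditory regions most strongly and consistently.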